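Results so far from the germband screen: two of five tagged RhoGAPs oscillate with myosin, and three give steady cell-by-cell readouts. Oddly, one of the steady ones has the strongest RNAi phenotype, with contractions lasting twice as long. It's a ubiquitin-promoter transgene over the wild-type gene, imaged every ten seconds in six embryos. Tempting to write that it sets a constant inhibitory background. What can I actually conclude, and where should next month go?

You can conclude that this GAP helps limit contraction duration, assuming the RNAi is specific, and that the transgene shows no detectable whole-cell oscillation. Constant inhibition doesn't follow, because excess protein could hide recruitment, redistribution within the cortex can leave the cell mean flat, and activity can pulse without localisation changing. Longer contractions fit a role in terminating pulses equally well.

I'd spend the month on this GAP:

1. Reanalyse your movies in small regions that follow the pulses, chosen from the myosin channel alone. Align traces to myosin peaks, using the oscillating GAPs as positive controls. Local pulses with a flat whole-cell mean would suggest redistribution, provided a membrane marker doesn't do the same.
2. Reimage every two to three seconds, ideally with one transgene copy and reduced endogenous protein.
3. Confirm the phenotype with an independent RNAi, and start mutant rescue crosses.
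4. Begin an endogenous knock-in now, since it takes two to three months.

For now, write that "no pulsatile recruitment was detected in whole-cell means under these conditions."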